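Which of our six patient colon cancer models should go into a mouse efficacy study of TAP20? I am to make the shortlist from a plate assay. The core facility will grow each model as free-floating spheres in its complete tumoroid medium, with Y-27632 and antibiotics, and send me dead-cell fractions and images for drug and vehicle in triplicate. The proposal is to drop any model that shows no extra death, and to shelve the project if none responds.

Dropping a model requires a negative I can trust, and this assay won't give me one. TAP20 kills the cores of floating patient colon cancer spheres grown without Y-27632, and that killing disappears in spheres grown with it. We could shelve the project because of a supplement. Few cultures underlie this and labs get different results, so I want it checked in our six.

I'll request four arms per model: vehicle and drug, each in spheres grown with and without Y-27632. The facility can seed 3,000 cells per well in 96-well ultra-low-attachment plates, wait three days, and treat for 72 hours with 5 µM TAP20. I'll read live/dead staining in the cores against the matching vehicle.

Before ranking anything, I'll compare the vehicles for viability, growth and compaction. A model that stalls without the supplement might look unresponsive for that reason alone. If one needs it after dissociation, we can try washout before dosing, though I can't assume that brings killing back.

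For models negative in both media, I'll ask for TP53 status and confirmation in monolayers that the drug blocks starvation-induced ATF4. Unsupplemented LoVo spheroids will be the responsive control. TP53 is required in colon cancer lines, but isn't an established predictor for patient spheres, so I won't select on it. Nor will I break ties with glutamine restriction, since labs disagree on whether GCN2 inhibition then kills or protects.

Models killed similarly in both media make the shortlist and can stay in the facility's medium. Those killed only without Y-27632 also stay eligible, with both results shown, because nobody knows which condition better reflects a tumour. A negative with no healthy unsupplemented counterpart remains undetermined. I'll move a model down the list only when both media show no killing at this dose and time and the controls work.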